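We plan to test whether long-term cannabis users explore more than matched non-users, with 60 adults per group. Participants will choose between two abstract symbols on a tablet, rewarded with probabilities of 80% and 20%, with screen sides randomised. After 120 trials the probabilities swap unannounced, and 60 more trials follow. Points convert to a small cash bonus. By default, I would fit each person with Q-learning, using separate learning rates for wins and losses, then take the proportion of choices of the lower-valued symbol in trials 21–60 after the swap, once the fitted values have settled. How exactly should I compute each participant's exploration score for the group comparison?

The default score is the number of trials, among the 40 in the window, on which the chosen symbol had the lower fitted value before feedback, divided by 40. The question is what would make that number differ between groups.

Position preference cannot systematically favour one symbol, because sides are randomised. But which symbol is the lower-valued one in that window? Once the fitted values have crossed, it is the one that paid best for 120 trials. Someone who returns to it from habit earns the same score as someone deliberately checking it. Waiting for the values to settle does not resolve this, because they track rewards, and a tendency to repeat a well-practised choice need not fade at the same speed. Separate learning rates still describe only rewards. If users are more habitual, the default risks calling them more exploratory.

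Before the swap, habit and value favour the same symbol, so choosing the other runs against both. The score should therefore be each participant's proportion of lower-valued choices from the learning plateau to trial 120, using pre-feedback values and the same window for both groups. It measures undirected exploration, including any lapses.

Post-swap choices should be reported separately, split by whether they go to the old favourite or the new symbol. A general increase in exploration should show in both phases, whereas an excess confined to the old favourite after the swap suggests habit or slow relearning.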